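Counting macrophages at a zebrafish tail wound is the job of the red reporter mpeg1:mCherry. Some neutrophils also turn red and swell the count. Sharper imaging cannot correct this, but a second colour for neutrophils exposes them.

Isolating mouse astrocytes is the job of the antibody ACSA-2. Its dimly stained events bring along neuronal and vascular RNA, possibly because they carry scraps of astrocyte membrane. In both cases, the label reaches further than its reputation.

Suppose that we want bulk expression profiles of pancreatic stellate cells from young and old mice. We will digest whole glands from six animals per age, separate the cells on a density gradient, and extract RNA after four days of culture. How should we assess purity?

Whichever marker we choose will define the population, so anything else bearing it will contribute under the wrong name.

| Role | Fish | Brain | Pancreas |
|---|---|---|---|
| Target | Macrophages | Astrocytes | Stellate cells |
| Customary label | Red reporter | ACSA-2 | Retinoid, FABP4 |
| Also included | Neutrophils | Neuronal and vascular material | Surface mesothelium |

Customary checks would overstate purity, and a difference in composition could pass for stellate ageing.

These preparations can be about one-third mesothelial despite good retinoid, droplet, FABP4, EPCAM and CD45 results. Evidence for that fraction is slight, so measure your own. A brighter gate helps with astrocytes, but here, as in fish, you need another identifier. On day four, count GPM6A-positive mesothelium and SCA1-positive fibroblasts among all nucleated cells. Compare mesothelial Msln and Upk1b with fibroblast Dpt by qPCR. If mesothelium is appreciable, sort both age groups for retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45, then retest.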